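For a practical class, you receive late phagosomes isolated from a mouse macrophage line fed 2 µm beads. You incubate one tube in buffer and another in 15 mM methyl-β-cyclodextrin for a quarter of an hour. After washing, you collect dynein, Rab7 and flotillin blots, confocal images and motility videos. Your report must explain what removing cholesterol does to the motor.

**What would dividing dynein by Rab7 suggest?**
It would suggest doubling. About half the Rab7 and flotillin typically leave while dynein stays, giving 1/0.5 = 2.

**How should you measure retention?**
Equalize bead numbers using an OD600 standard curve, then quantify each protein separately. Published experience is mixed, so test your own tubes.

**Can transport decline without motor loss?**
Yes, and scattered motors may cooperate poorly. Blindly trace at least 20 phagosome rims per tube, looking for unchanged mean dynein intensity with a lower standard deviation around each rim.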